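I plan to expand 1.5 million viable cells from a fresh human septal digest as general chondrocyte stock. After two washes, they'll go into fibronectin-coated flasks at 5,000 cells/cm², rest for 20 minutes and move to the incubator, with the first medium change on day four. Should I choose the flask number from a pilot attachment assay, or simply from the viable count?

Best answer: Collagenase carryover is the common worry, but your two washes deal with it. Twenty minutes on fibronectin does resemble a progenitor selection, and selecting on a widely shared trait can catch far more cells than intended. About half of septal cells can attach that quickly, with no demonstrated growth or matrix advantage over unsorted cells. Labs differ on this, so anyone selecting should check the yield and compare attached, unattached and unsorted cells.

That problem requires a separation, though, and you remove nothing until day four. Fast and slow attachers stay together, so the 20-minute percentage never enters your calculation. Use the viable count. Dividing 1.5 million by 5,000 gives 300 cm², so seed four T75 flasks with 375,000 cells each.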